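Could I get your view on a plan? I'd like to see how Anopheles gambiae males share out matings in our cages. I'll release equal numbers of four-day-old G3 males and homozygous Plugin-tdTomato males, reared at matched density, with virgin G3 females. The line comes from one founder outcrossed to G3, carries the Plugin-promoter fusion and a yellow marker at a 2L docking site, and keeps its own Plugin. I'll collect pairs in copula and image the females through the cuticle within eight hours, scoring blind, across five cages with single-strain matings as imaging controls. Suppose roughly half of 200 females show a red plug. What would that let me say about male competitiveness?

The tagged males put a fluorescent fusion into the plug itself and descend from one founder, so I wonder whether they carry a mating cost. But that is part of what your comparison measures. A substantial handicap would pull the red share below half, and you have roughly half. Hiding one would take a compensating advantage, which outcrossing to G3 and matched rearing make unlikely. Your single-strain controls also cover missed plugs.

So I'd say the tagged males compete for matings about as well as G3 in these cages. With 200 females, the 95% interval is roughly 43–57%, provided the five cages broadly agree, which leaves room for only a modest difference.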